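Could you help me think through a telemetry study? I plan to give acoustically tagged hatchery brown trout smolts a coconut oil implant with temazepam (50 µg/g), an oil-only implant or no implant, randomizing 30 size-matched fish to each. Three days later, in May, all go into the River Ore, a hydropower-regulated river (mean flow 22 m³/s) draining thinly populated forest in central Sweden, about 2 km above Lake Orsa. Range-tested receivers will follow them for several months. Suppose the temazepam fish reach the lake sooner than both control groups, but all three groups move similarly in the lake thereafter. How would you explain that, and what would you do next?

The obvious reading is that temazepam speeds downstream migration. Benzodiazepines enhance GABA-A signalling and can reduce caution, so treated smolts may spend less time holding in shelter after release. Randomization and size matching make the groups comparable, and agreement between the two controls argues against an effect of the oil or implantation.

Could drugs already in the river distort that comparison? That would take enough wastewater to dose the controls. A thinly populated forest catchment flowing at 22 m³/s offers little input and a great deal of dilution, so background exposure should be negligible beside the implant. Hydropower releases can change travel speed, but fish released together meet the same flow schedule.

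What matters more is that the implant delivers less drug over time, so similar behaviour months later could simply mean that exposure has faded. However, smolts can cover 2 km in hours to days, while oil implants generally release over days to weeks. Fish that arrive promptly should therefore still be dosed. If the difference vanishes as soon as they enter the lake, that favours an effect specific to the river, such as willingness to leave cover and move with the current. If arrival takes weeks, habitat and declining exposure cannot be separated from the tracks alone.

Next, I would split river passage into delay before departure and speed once moving, and analyse the first days in the lake separately. I would also measure plasma or brain temazepam over time in extra implanted fish held at river temperature, and release freshly dosed fish and controls directly into the lake.

The straightforward reading holds: temazepam brought the fish to the lake sooner, with no detectable change in their later movement. The follow-up would tell you why the effect ended.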